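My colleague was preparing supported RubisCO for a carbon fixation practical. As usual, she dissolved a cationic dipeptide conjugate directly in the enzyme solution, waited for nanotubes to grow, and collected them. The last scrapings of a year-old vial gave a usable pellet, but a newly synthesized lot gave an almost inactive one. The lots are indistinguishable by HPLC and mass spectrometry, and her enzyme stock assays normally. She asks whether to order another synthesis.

The telling detail is that the older powder works better. Nanotubes can form during storage, leaving less free monomer, which can inhibit RubisCO even though finished tubes barely affect it. Another fresh synthesis could therefore fail too. She should assemble the peptide alone at 10–20 mM for three days at room temperature, pellet it at 400,000 g for an hour at 4 °C, and discard the supernatant. Only after resuspension in clean buffer should RubisCO go in, for 16–20 hours at 4 °C. Assaying enzyme alone and with equal concentrations of fresh peptide or washed tubes will test this explanation.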